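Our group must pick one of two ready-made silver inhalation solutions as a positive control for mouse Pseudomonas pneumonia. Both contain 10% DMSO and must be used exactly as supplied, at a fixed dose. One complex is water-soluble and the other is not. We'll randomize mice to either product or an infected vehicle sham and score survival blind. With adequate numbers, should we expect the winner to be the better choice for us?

Best answer: Both treatments share an ingredient that may not affect them equally, and a sham can't expose that sort of interaction. In this model, 10% DMSO seems able to take away a soluble silver complex's high-dose benefit, so a common vehicle can give a false picture of which molecule is better.

To be misled, though, you would have to carry the result over to another vehicle or dose. You will use these very solutions unchanged. If DMSO weakens one during the comparison, it will also weaken it in use, and that belongs in your decision. So yes, expect a clear winner to be the right pick. Run the three arms as planned, and choose the product with the larger survival benefit over the shared sham.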